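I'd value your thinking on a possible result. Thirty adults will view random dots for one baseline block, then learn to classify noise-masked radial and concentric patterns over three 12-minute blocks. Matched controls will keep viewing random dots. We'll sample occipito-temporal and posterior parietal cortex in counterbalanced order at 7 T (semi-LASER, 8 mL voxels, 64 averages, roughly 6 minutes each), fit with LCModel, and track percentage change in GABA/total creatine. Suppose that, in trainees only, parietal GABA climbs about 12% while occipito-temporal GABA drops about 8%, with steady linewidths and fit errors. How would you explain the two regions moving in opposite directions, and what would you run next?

GABA is made from glutamate, packaged, released, recaptured and degraded to succinate. Spectroscopy sums these pools, so release alone barely alters the signal. A change more plausibly reflects local synthesis versus breakdown, which can differ between regions, and it does not directly measure synaptic inhibition.

The denominator could mislead, but phosphocreatine consumption produces creatine and conserves the total. Creatine would have to fall about 11% in one region and rise 9% in the other within an hour, which is implausible. Fitting could also exchange GABA signal with overlapping resonances, but steady linewidths and errors, counterbalancing and unchanged controls make opposite biases unlikely.

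The likeliest explanation is therefore real, regionally distinct modulation. Lower occipito-temporal GABA could increase gain for weak patterns, while higher parietal GABA could help suppress noise during decisions. These roles remain hypotheses, since trainees also differ from controls in stimuli and effort.

The next step is to test the group-by-region-by-block interaction, confirm it with water referencing, and relate each change to learning. Then run a control with the same patterns and an equally demanding task that offers little learning, alongside a fine-discrimination task without noise. Stimulating each region could subsequently test causality.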